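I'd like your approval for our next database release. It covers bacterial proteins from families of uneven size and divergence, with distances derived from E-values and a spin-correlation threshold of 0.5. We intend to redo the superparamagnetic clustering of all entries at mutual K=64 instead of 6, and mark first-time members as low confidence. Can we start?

Your confidence flag presumes that only additions are affected by a change made everywhere. Yet items with a secure place also collect more neighbours, and can lose that place, probably as the gaps between groups fill in. Users could end up avoiding good new entries and trusting corrupted old ones.

I would hold off. A jump in K can do most of its harm among proteins you had already clustered, while placing most newcomers correctly. Evidence on the proportions is slim, so score shared, gained and lost entries before choosing any flag. For the release, go through K=2, 6, 20 and 64, freezing the clusters that melt without splitting and sending one central member of each onward with the unassigned proteins. On whole bacterial genomes, expect this to extend coverage without necessarily improving on the accuracy of K=6.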